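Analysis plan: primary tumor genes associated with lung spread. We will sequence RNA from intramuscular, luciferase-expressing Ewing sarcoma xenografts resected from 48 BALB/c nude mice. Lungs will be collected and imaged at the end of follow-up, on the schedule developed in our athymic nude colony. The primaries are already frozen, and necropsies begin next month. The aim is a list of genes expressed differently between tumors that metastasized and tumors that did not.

Group labels will come from lung histology, because the gene list depends on their accuracy. A change of host can shrink metastases without evidently making them rarer. In BALB/c nudes, we expect almost all lungs to be dark even if about half contain tumor. Labelling by luminescence would put nearly every metastatic case in the comparison group.

1. Every lung will be imaged, fixed and examined on evenly spaced hematoxylin and eosin sections. Uncertain foci will be stained for a human tumor marker.
2. Any confirmed focus will define a metastatic case. Focus count and size will be separate variables.
3. Negative lungs will be cut at further levels, with denser sampling throughout if this reveals tumor.
4. Power will be assessed from the histological group sizes before sequencing. Differential expression will then be tested with false discovery rate control.

Support for this strain effect is limited, and findings vary between laboratories. We will check it in the first ten necropsies by calculating the proportion of histology-positive lungs that emitted detectable light.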